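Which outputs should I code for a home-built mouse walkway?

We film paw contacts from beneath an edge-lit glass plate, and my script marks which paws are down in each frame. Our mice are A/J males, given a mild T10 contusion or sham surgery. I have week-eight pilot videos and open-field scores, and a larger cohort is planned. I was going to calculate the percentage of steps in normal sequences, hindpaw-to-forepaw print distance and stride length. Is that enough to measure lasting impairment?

Best answer: Add paw-support patterns, because all three of your measures could miss the injury in this strain. Uninjured A/J mice tend to take short strides, place their paws unusually and have a step regularity of only about 50%. A mild contusion may add little to that. This is how the animals walk, so expect the same difficulty on your plate as on a CatWalk.

1. Confirm that the mice take plantar steps. After heavier contusions, around 60 kdyn, A/J mice generally do not, and footprint analysis becomes unsuitable.

2. Make girdle support your primary outcome. At a constant frame rate, it is 100 × frames with only both forepaws or only both hindpaws down / all frames analyzed. Calculate four-paw support likewise as the secondary outcome. These can register a shift in weight bearing even when step order is already disorderly.

3. Average at least three uninterrupted crossings to get one value per mouse.

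4. Plot pilot shams beside pilot injured mice, and demote any measure on which they look alike. Do not substitute published normal values for your shams.

5. Size the main cohort using the pilot's standard deviation and group difference. About 16 × (SD/difference)² mice per group gives 80% power at two-sided α = 0.05.

6. Run A/J shams concurrently and use two-sided tests, leaving the direction of the shift open.

7. Repeat the comparison with speed as a covariate, because slower walking alone increases time on multiple paws.

8. Compare your conclusion with Basso Mouse Scale scores. If the open field shows a persistent deficit and the walkway shows none, suspect the walkway measure.

The evidence for this ordering is narrow, covering young adult males at eight weeks in one laboratory, and the contribution of speed is unsettled. Steps 4 and 7 will tell you whether it holds on your rig.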